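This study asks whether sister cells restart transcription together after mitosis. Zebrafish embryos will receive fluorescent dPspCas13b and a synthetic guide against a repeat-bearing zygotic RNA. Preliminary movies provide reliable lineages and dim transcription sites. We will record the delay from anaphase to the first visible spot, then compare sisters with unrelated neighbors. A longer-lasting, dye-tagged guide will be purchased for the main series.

The customary purchase has both ends protected and a terminal dye chosen for convenience, but Cy3 on the direct repeat can prevent labeling, making active cells appear never to restart. We will therefore confine Cy3 and any 2′-O-methyl phosphorothioate to the spacer's free end, 5′ for this ortholog, keeping the 3′ repeat native. Better contrast should reveal restarts sooner. Because few designs have been examined, delays will be analyzed only after protein-channel spots outperform those from unmodified guide, disappear with non-targeting guide and match single-molecule FISH.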